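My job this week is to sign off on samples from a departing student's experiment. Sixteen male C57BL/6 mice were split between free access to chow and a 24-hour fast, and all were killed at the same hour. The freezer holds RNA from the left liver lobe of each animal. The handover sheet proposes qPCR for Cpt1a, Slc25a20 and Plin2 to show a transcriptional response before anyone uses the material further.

Is there any reason to distrust these genes in a fasted mouse? There would be if the RNA came from blood mononuclear cells. In those, a 24-hour fast lowers Plin2 without clearly raising the other two, and I would look for reduced Srebf1, Insig1 and Scd1. Reports on that blood pattern are mixed, so it would need a local pilot.

This RNA is from liver, however, where fatty acids released during fasting activate PPARα and induce its targets. The proposed panel stands.

I'll reverse transcribe equal amounts, balance the groups across plates and check that fasting hasn't shifted my reference genes. Each sample's ΔCt will be its target Ct minus its mean reference Ct. Since these are separate animals, ΔΔCt will be the fasted group's mean ΔCt minus the fed group's. I expect 2^(−ΔΔCt) to exceed one for all three genes.

I'll also consult the animal records for weight loss and any glucose or ketone readings. If they support the fast and the transcripts rise, I'll sign off.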